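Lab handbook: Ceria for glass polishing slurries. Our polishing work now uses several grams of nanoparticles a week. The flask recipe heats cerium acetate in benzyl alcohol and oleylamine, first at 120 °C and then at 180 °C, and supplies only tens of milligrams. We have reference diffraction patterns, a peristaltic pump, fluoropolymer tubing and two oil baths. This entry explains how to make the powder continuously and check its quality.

Feed water alongside the precursor and let it boil. Precursor pumped alone clogs the hot tubing, whereas steam appears to push the reacting organic droplets along and keep the bore clear.

1. Make about 0.05 M dried cerium acetate in benzyl alcohol and oleylamine, 7:3 by volume. This medium stays liquid when the water vaporizes.
2. Join precursor at 2 mL/min and water at 1.5 mL/min in an unheated T-fitting, so that droplets form before particles do.
3. Run 1 mm bore tubing through 3 m at 120 °C, 3 m at 180 °C and 3 m of cooling. This preserves the flask's temperature stages. Its long holds are unnecessary.
4. Fit no back-pressure regulator, because suppressing boiling may remove the protection. Clamp the open outlet in a vented receiver behind a fume hood shield, since it can spit.
5. Take the yellow particles from the phase beneath the emulsion, and wash them with ethanol and cyclohexane to remove residual medium.
6. Time a tracer and adjust tube length according to yield. Tube volume divided by total flow gives about 40 seconds per zone, but steam invalidates that figure.
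7. Correct the powder mass by thermogravimetry, since about a fifth is water, ligand and carbonate. Compare it with the theoretical output, concentration × precursor flow × 172 g/mol, or 17.2 mg/min. Expect roughly 16 mg/min before correction, some twenty times a small flask's rate.
8. Weigh timed fractions to confirm steady running, because long-term fouling and pressure fluctuations are uncharacterized.
9. Compare with flask powder by diffraction line broadening and electron microscopy. Expect uniform, separate single crystals of similar shape and about twice the size, which may affect polishing.

Do not assume this procedure suits moisture-sensitive precursors, volatile or water-miscible solvents, or reactions that need exact timing.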